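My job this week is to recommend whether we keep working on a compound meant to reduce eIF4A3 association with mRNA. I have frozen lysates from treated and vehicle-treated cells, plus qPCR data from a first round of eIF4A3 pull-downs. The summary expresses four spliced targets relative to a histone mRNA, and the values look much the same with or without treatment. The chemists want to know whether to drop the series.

First I need matched IgG pull-downs beside the specific ones, so I can calculate each amplicon's enrichment as eIF4A3 percent input divided by IgG percent input, separately for each treatment. Intronless RNAs, histone messages included, can bind eIF4A3 weakly. A compound that halved both target and histone recovery would leave our summary flat despite working. Labs disagree on such binding, so I will test our reference, accepting it as negative only if it matches IgG and ignores confirmed eIF4A3 depletion. My recommendation will rest on the targets' own recoveries and enrichments.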